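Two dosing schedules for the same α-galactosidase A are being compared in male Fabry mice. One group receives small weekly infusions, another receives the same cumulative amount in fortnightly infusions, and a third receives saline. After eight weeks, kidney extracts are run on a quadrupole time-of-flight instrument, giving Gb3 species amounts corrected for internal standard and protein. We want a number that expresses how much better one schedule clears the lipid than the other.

Write untreated kidney Gb3 as N + H, where N is non-hydroxylated and H carries one or two extra hydroxyls. Enzyme leaves a fraction f of N but nearly all of H. Schedules A and B therefore give the total ratio

(fA × N + H)/(fB × N + H).

Since H is roughly as large as N, this approaches one as clearance improves. Dropping H recovers fA/fB.

Hence, measure all three classes and compare geometric means of the per-mouse non-hydroxylated sums, with a confidence interval. Report both hydroxylated classes separately against saline, which shows the remaining storage and tests whether H stayed constant.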